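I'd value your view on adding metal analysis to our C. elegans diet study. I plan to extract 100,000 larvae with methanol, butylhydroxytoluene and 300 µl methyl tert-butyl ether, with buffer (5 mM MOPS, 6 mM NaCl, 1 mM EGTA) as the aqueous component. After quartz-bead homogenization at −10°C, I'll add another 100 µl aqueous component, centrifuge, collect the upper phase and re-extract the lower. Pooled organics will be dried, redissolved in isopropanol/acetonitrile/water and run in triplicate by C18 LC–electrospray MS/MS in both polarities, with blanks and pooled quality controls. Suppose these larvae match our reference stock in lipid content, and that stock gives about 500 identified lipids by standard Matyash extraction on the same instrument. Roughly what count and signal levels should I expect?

I'll start with how much salt could reach the electrospray. Roughly 200 µl of buffer contains 1 µmol MOPS, 1.2 µmol NaCl and 0.2 µmol EGTA, comparable to or below the salts the larvae themselves supply. All are charged or zwitterionic and strongly favour the lower phase. If the wet ether carries over a few percent, that is tens of nanomoles in the extract and perhaps a few per injection. On C18 these elute near the void, ahead of nearly all the lipids, so broad suppression is unlikely. At most I'd expect slight changes in sodium adducts or the earliest peaks.

Could the ether run out of capacity? I estimate a few milligrams of lipid at most, which 300 µl plus a re-extraction should dissolve comfortably. About 12 mM of solutes is also too little to shift the phase split appreciably, so with the usual solvent proportions this is essentially a Matyash extraction.

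I'd therefore expect about 500 identified lipids, give or take roughly 10% as borderline features come and go, with similar class coverage. Signals should match the reference within ordinary extraction variation, roughly 20%, for the same larval equivalents injected. I'd go ahead, leaving the interface behind when collecting the upper phase.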